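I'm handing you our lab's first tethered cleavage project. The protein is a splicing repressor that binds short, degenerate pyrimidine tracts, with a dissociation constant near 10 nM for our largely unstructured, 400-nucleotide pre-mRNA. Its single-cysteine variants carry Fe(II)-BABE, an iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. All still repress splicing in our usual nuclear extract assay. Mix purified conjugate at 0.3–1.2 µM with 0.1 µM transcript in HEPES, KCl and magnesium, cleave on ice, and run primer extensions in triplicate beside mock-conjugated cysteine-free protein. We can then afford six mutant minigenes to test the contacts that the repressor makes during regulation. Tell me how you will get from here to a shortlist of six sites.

The easy route would be to take the six strongest reproducible cleavage clusters, so let's see what they would represent. Damage from the cysteine substitutions seems unlikely, given that the variants still repress. Natural reverse transcriptase stops will show in the mock lanes. Folding could bring distant RNA near the iron, but that is a lesser concern in a largely unstructured transcript.

Occupancy bothers me more. We have three to twelve proteins per RNA, at thirty to 120 times the dissociation constant. At the lowest dose, filling the best site leaves up to 200 nM protein free, enough to approach half occupancy at a site twenty times weaker. At the highest, even micromolar sites fill appreciably. Four hundred nucleotides will probably contain many short pyrimidine runs, and nothing else in the tube competes for them. Those contacts would be real, reproducible and absent from the mock.

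Would simply lowering the protein solve it? That would identify the tightest sites on naked RNA. During regulation, however, other proteins cover much of the transcript, compete for pyrimidine tracts and may stabilise the repressor at a weak site. Affinity alone could therefore spend our minigenes on the wrong places.

So I would use the purified reactions as a candidate map, extending the titration down to about 25 nM to see which clusters appear first. Then I would repeat the cleavage in nuclear extract under our splicing conditions, at the lowest conjugate dose that represses, beside the same mock. Extract usually brings glycerol, which scavenges radicals, and enzymes that consume peroxide, so signals may weaken. I would read the relative pattern, since losing some clusters while others persist is informative, whereas losing everything says nothing about binding.

I think extra sites in buffer are likely, though I cannot say how many. The shortlist will be the six tracts best supported by cleavage in repressing extract, with early appearance in the titration breaking ties, or serving as an explicitly provisional ranking if extract proves unreadable. We then mutate the pyrimidine tract beside each cluster, because the cuts mark where the iron sits.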